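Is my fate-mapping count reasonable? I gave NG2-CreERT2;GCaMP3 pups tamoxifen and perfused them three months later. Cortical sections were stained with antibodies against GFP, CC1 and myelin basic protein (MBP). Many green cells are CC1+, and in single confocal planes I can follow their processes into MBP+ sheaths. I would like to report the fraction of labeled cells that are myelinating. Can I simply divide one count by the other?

Yes, divide the number of GFP+ cells connected to MBP+ sheaths by the total number of GFP+ cells, separately for each mouse. This line causes trouble when people choose cells in live slices by native GCaMP3, which grows faint with maturity and so steers them toward premyelinating cells. You detected the reporter with an anti-GFP antibody in fixed tissue, so your count does not depend on its native brightness. You can also see the sheaths directly. Score those cells as myelinating and report the fraction without any adjustment.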